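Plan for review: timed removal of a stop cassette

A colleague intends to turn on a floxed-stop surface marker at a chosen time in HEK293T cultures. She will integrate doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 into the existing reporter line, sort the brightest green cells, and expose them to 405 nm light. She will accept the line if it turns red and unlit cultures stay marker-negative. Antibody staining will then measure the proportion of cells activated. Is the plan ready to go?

Build Cre-PhoCl-ERT2-ERT2 instead, and accept the line on light-induced marker expression. The proposed fusion can pass both of her acceptance tests in stable, inducible HEK293T cells while giving no detectable recombination. The reason remains open, and pushing the protein into the nucleus with 4-hydroxytamoxifen does not help.

The construct is the most important revision. She should use the complete Cre coding region, leave the N-terminus bare, and follow it with one PhoCl and two ERT2 domains separated by a flexible seven-residue glycine-serine linker. Both anchors then come off in one cleavage. This arrangement is known to respond to light in her cell type.

The sort also needs reversing. The replacement recombines somewhat in darkness despite its second anchor, and in bright cells she could expect light to double the background at best. She should start from cells without the reporter, collect low expressers, and add the reporter afterwards, so that leak during selection cannot permanently switch it.

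For the pilot, she should compare 2 and 10 nM doxycycline. After about 24 hours of induction, she should replace the medium and give three 405 nm pulses, each lasting 30 seconds at 0.5 mW/mm², at four-hour intervals. These settings work, although better ones may exist. She must image immediately after a pulse, because the red lasts only minutes. If the expressed protein does not convert, the illumination needs correcting.

Staining should follow five to six days after induction and cover untreated cells, each treatment alone, both together, and a constitutive Cre control. Failure of that last control sends her back to the reporter or its delivery.

Weaker expression will reduce the wanted recombination along with the leak. She should decide how many marker-positive cells she needs, then bank the line and fix the lowest dose that delivers that number above the doxycycline-only background.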